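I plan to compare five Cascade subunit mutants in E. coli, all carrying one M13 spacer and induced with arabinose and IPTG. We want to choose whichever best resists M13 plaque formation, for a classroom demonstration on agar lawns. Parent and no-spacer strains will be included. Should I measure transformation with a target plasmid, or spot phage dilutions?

You would be judging possibly weakened systems with a demanding test, and such tests can give a feeble response the same score as none. With Cascade, a mutant can allow full plaquing yet still exclude plasmids. Anyone asking whether interference survives at all should therefore transform pre-induced cells with target, escape-mutant and empty plasmids.

That error requires reading a negative as evidence about something broader than what was measured. You want resistance to M13 plaque formation itself. A mutant that hinders plasmids but lets phage through would fail your demonstration, so rejecting it is correct.

Go ahead with the spots. Put tenfold M13 dilutions on induced lawns, divide each strain's apparent titre by the no-spacer titre, and choose the mutant with the lowest ratio across replicates.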